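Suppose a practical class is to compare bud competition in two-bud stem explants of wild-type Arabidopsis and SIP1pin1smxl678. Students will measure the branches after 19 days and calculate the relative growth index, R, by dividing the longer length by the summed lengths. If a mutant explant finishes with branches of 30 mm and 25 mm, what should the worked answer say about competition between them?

Final lengths are the same whichever order the growth came in. Here R = 30/55, about 0.55, for every possible history.

Write the lengths as (top, bottom). Buds growing together could pass from (1, 1) through (15, 13) to (30, 25). Buds growing in succession could pass through (30, 1), where R is about 0.97, and reach the same finish. SIP1pin1smxl678 explants often take this second kind of route, with the leader stopping before its partner grows.

Only the intermediate points distinguish the routes, so students must collect them. Have them measure both buds daily, plot top against bottom for each explant, and join the points in order. The first route is diagonal, while the second hugs an axis and then swings toward the diagonal. They should calculate R only where a bud exceeds 2.5 mm/day, and list the percentage of such explants separately.

The worked answer should say that 0.55 alone cannot demonstrate weak competition. Accept R by itself if the plots show no succession, and require the plots alongside it if they do.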